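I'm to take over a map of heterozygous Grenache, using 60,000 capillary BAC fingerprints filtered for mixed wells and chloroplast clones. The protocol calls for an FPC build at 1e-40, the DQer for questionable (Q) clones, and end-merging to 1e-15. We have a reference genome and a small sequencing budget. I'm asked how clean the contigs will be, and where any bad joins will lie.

Most people would worry first about cross-contaminated wells, but those are filtered out before assembly.

What strikes me is that the correcting step asks the original question again, only more strictly. Evidence that is strong and wrong will satisfy it twice. I remember that two stains for DNA damage can vanish together while breaks persist, possibly because their common signalling pathway falters. Their agreement says little about the DNA itself.

Here everything rests on shared bands. My instinct is to predict sound initial contigs and a few bad late merges. But unrelated regions with similar bands, possibly repeats, can be joined from the start, and most such joins may hold even at 1e-60. Following my instinct, I'd search in the wrong place and report too few chimeras.

So I'll predict that some Q-rich contigs will remain after DQing, and that they are the likeliest chimeras. Other labs don't all find this, so I must test it. I'll sort by Q fraction and end-sequence clones along contigs above roughly 20%, plus random low-Q contigs and late merges for comparison. After masking repeats and aligning to the reference, I'll call a chimera only with at least two clones at each of two distant sites. If a stricter rebuild won't part it, I'll split it by hand along the anchors.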